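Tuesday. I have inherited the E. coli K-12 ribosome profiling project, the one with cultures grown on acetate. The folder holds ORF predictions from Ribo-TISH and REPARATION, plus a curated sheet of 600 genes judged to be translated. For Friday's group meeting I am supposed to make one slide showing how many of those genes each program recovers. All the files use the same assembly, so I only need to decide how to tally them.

Ordinarily I would match stop codons, but that rewards any in-frame scrap at a gene's end, and Ribo-TISH's bacterial calls are often just such scraps. I need evidence of length.

I will therefore accept a gene only if it and one prediction on its strand each overlap at least 70% of the other. That means `bedtools intersect -u -s -f 0.7 -r`, with the coding regions as `-a` and the calls as `-b`, and the count divided by 600. The slide will also show 1% and 90%. A steep decline would suggest truncated calls, which I can confirm in the browser.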